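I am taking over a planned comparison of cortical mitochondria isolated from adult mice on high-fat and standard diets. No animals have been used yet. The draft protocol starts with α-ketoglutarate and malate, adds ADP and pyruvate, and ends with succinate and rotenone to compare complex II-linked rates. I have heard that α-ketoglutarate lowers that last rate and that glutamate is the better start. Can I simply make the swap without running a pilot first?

Yes, I can. These are isolated mouse brain mitochondria receiving succinate after complex I substrates, which is exactly where the effect occurs. Starting with α-ketoglutarate and malate costs roughly 40% or more of the later succinate rate, rotenone notwithstanding, and can bury a difference of about a fifth between my diet groups. Starting with glutamate gives the higher rate.

I can think of two plausible routes, namely more oxaloacetate from transamination inhibiting succinate dehydrogenase, or α-ketoglutarate competing with succinate for transport, and my choice would be the same under both.

A pilot would earn its cost if I were about to repeat a study in another tissue or replace an established assay using only succinate and rotenone. Here I am changing one reagent in a draft.

I will start with 10 mM glutamate and 2 mM malate in EGTA-free medium. Among the reasonable ways to continue, I will use 2 mM ADP and 10 mM pyruvate, then 10 mM succinate and 1.5 µM rotenone, and compare absolute plateaus. The α-ketoglutarate comes out of the protocol today.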